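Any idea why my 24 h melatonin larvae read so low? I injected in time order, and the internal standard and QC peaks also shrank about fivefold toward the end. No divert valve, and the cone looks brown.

Most likely the source fouled during the run. Your QCs and internal standard fell too, so the instrument was losing sensitivity, and the 24 h samples went in at its worst. Without a divert valve, salts and larval lipids all reach the cone.

First check the analyte to internal standard ratios. If the late QCs still calculate within 15% of nominal and the sample peaks remain quantifiable, the correction worked and the low values may be real. If the QCs fail, or you used raw areas, don't interpret those numbers yet.

For the rerun, I'd do the following:

1. Clean the cone according to the manufacturer's instructions, injecting the same neat standard before and after. Restored signal confirms fouling. If it stays low, check the spray needle and transfer optics, and try a fresh standard.
2. Wash the column with strong solvent while it is disconnected from the source, and finish each gradient with about two minutes at 95% organic, since retained lipids also cause growing suppression.
3. Inject less matrix. Dilute fivefold if sensitivity allows, or clean up with ethyl acetate extraction or reversed-phase SPE. If you can borrow a valve, send the salt front and wash to waste.
4. Randomize the order, with a QC every six to ten injections and standards at both ends. Use melatonin-d4 if you aren't already.
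5. Use amber vials and a cooled autosampler, because melatonin is light sensitive.

You may not need new fish. Reinject leftover early and 24 h extracts alternately after cleaning. If the 24 h samples remain low with passing QCs, measure the bath at the start and end, alongside a well without fish. Loss without fish suggests degradation or adsorption, so shield and renew the solution. A stable bath points toward increased clearance by the larvae, which can lower internal levels overnight despite constant exposure. That doesn't happen with every drug or setup, so check with intermediate time points and look for metabolites.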